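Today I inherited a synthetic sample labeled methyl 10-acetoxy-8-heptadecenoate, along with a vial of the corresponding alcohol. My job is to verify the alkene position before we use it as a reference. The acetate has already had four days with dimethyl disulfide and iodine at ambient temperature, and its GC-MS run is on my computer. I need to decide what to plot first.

My instinct is to add 94, but this acetate is allylic, so substitution should dominate and leave two isomeric mono(methylthio) alkenes. I will plot 328, twelve below the ester, then 229 and 185, which are the flanking masses plus 86. Tris(methylthio) products at 422 should still be minor. That pair only brackets carbons 8 to 10, so I also need the oxygen position from a hydrogenated portion. The alcohol should give mostly the normal bis(methylthio) adduct in a day, provided I skip acid hydrolysis, which would leave mainly thioethers again.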